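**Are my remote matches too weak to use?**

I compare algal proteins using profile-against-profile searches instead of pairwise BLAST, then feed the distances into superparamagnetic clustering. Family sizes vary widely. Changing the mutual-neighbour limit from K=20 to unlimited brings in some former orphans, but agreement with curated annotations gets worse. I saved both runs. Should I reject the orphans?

Rejecting the orphans assumes they caused the decline, but raising K also rewires existing clusters, whichever search supplies the distances. Old members can generate most extra errors while orphans land correctly.

Evidence is thin, especially for profile distances, so check: error change = change among shared proteins + errors among gained − former errors among lost.

If old members suffered, step through K=2, 6, 20, 64 and unlimited. After each round, lock clusters that melt without subdividing, and pass on only each one's most central member alongside the unassigned proteins.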